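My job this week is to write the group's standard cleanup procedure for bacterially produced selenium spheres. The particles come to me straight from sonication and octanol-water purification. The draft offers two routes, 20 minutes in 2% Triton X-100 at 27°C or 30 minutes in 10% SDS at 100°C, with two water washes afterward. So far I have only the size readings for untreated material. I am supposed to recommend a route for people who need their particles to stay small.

I cannot recommend Triton just because it is mild. It leaves more of the natural, lipid-rich cap behind, yet it can be the route that aggregates particles more. Which molecules leave probably matters more than the amount, though the mechanism is unsettled.

I cannot promise that SDS holds size either. Even one strain can give no clear change or successive increases as the cap comes off, without any known explanation. Since other groups get mixed outcomes, our procedure must rest on our own particles.

I will take three independent batches and prepare untreated, Triton and SDS portions, boiling the SDS portions for 0, 10 or 30 minutes. All will get matching washes and triplicate readings.

One set of measurements will cover lipid, protein and carbohydrate per milligram of dry particles, with supernatants assayed apart and loss calculated as 1 − treated/untreated. Another will cover diameter, polydispersity and zeta potential in water. Broad distributions make those diameters untrustworthy, so I will also search several electron microscopy fields for clusters before recommending either route.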